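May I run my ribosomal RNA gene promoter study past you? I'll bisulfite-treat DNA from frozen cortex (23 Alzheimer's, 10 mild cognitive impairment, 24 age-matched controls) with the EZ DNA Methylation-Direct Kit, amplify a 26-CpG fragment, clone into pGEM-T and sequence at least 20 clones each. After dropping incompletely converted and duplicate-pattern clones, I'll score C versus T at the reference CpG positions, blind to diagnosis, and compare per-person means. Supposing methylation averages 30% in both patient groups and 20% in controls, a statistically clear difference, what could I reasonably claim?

My first thought is that a T at a reference CpG could be a genetic variant, since ribosomal repeats vary within and between people. To turn 30% into 20%, though, variants would have to erase a third of the otherwise methylated sites, preferentially in controls. One site lost from every copy would shift a 26-site mean by about one point at typical methylation, and by under four at most. I would need many common variants that track diagnosis, which is unlikely.

Next I wonder about dropping duplicate patterns. This guards against PCR copies, but independent molecules can also match, especially fully unmethylated ones. Removing them tends to raise the means. With the same rule in every group, I would expect it to raise the less methylated controls at least as much, narrowing the gap more readily than creating it. I would show the means with duplicates retained as well, and avoid treating the percentages as exact tissue values.

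Then I consider what the DNA represents. Cortex mixes neurons and glia, each carrying hundreds of repeats, so changes in cell mixture or in the number of silent copies could contribute. For mixture alone to explain ten points, a twenty-point shift in cell proportions would need a fifty-point methylation difference between cell types. That is demanding, particularly with the same increase in mild cognitive impairment, where cell loss is usually smaller. It mainly limits which cells I could attribute the change to.

I think you could reasonably claim that this ribosomal RNA gene promoter region is hypermethylated in bulk cortex in both Alzheimer's disease and mild cognitive impairment, by about ten percentage points in your assay relative to age-matched controls. That is consistent with an early disease-associated change. It would not by itself establish causation, a neuron-specific effect or reduced ribosomal RNA transcription.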